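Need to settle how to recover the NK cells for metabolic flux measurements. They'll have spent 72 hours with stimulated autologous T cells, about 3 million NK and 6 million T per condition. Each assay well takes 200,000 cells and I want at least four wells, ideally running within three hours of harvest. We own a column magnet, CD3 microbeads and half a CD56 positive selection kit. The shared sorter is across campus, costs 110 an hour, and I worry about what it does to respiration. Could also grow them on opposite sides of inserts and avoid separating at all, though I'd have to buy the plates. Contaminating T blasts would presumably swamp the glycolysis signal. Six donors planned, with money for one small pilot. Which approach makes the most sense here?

I'd start with CD56 selection on your magnet, checking that your half kit will stretch. NK cells can pick up CD3 from activated T cells, so CD3 depletion may remove the very cells that had most contact. You need 800,000 per condition, so even 50% recovery is enough if their numbers hold.

1. Pipette clusters apart in EDTA buffer, remove any stimulation beads magnetically, and filter. Recount, since the T cells will have expanded.
2. Select over two successive columns, allowing about an hour. Some blasts express CD56 and may come through.
3. Check purity with CD56, NKp46, CD3, CD4 and a viability dye. Aim for under 2% T cells or conjugates. Dim CD3 or CD4 on NK cells isn't itself contamination.
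4. Spin 200,000 live cells per well onto poly-D-lysine in assay medium, then allow 45 minutes at 37°C without CO2.

Spend the pilot on one donor, labelling the NK cells with CFSE before mixing. Compare CD56 selection with CD3 depletion, and record yield, purity and time. For depletion, use 20 µl microbeads per 10 million cells for 15 minutes in the fridge, and an LD column if your magnet takes one, because activated T cells downregulate CD3. Losses on the column are uncertain, so count labelled NK cells in both fractions. Include NK-only wells spiked with 2% and 5% blasts to learn how much contamination matters. Put NK-only controls through the same separation throughout.

If CD56 selection is clean, use it for all six donors. Depletion, alone or before the CD56 step, is fine if it retains the CD3-dim NK cells in your product. Sort only if these fail, using a 100 µm nozzle and gating on dye-positive CD56+ singlets, including CD3-dim ones. Inserts remove cell contact, so buy them only to ask whether soluble factors suffice.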